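A probiotic E. coli that dies in blood serum after growth in rich broth can multiply in that serum after growth in glucose minimal medium. Nobody knows why. The general point is that a uniform assay still reflects how its subjects were nourished beforehand.

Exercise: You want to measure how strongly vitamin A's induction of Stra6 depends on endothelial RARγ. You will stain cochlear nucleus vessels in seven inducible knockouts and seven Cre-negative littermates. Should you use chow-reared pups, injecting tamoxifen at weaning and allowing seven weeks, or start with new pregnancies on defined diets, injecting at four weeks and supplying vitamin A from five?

Solution: The options differ in what the animals experience before the intervention, and such history can survive into the measurement. Like the bacterial growth medium, chow sets the starting state. Its vitamin A induces Stra6 while RARγ is intact. Expect only moderate loss even seven weeks later, probably because existing protein persists. This would falsely suggest that the receptor is largely dispensable.

Choose the second option, which lets you remove the receptor while the target is low. Feed a vitamin A-free diet from embryonic day 14, through nursing and weaning. At four weeks, give both genotypes three daily 2 mg doses of tamoxifen. Supply 14,000 IU/kg vitamin A at five weeks and collect at six, when controls have regained expression.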